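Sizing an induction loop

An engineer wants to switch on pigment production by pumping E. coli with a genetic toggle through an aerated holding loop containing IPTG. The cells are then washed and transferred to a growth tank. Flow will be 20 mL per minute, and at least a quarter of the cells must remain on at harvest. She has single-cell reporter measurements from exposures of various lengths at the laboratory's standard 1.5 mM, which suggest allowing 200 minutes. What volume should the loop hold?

For flow Q and exposure time t, an ideal loop holds V = Qt. Using 200 minutes gives 4 litres, but t depends on concentration.

To see why, suppose inducer at concentration c frees a fraction f(c) of the activity of a repressed promoter. That promoter makes the opposing repressor, B, at maximum rate a, while growth and decay remove it with rate constant k:

dB/dt = a f(c) − kB.

Starting near zero,

B(t) = [a f(c)/k][1 − exp(−kt)].

A cell remembers the pulse if B has passed a threshold H by washout. Solving for that moment gives

t = −(1/k) ln[1 − kH/(a f(c))].

Continuous induction succeeds whenever a f(c) exceeds kH, however narrowly. A narrow margin makes t long, so a perfectly serviceable standard dose can be very slow. Raising c shortens t until f saturates. This model is only a plausible sketch, so obtain the actual times by measurement:

1. Test 1.5, 3.75, 7.5 and 15 mM for 15, 30, 60 and 200 minutes each, rejecting doses that hinder growth.
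2. Wash twice and grow for several generations without inducer. A parallel construct without the feedback repressor must return to off.
3. Count individual cells brighter than a cutoff set from untreated cells.
4. At each dose, identify the shortest exposure that leaves a quarter on. Extend the doses until the benefit ends or toxicity begins, then add times near the boundary.
5. Verify that this fraction lasts until harvest under tank conditions, since the signal can fade in ageing cultures.
6. Choose a dose the process can really supply and calculate V from its time. Specify the dose, time, fraction and delay after washing alongside the volume.

If a stronger dose permits 30 minutes, the loop needs only 20 × 30 = 600 mL. Sizing it from the standard dose would then have made it nearly seven times too large.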